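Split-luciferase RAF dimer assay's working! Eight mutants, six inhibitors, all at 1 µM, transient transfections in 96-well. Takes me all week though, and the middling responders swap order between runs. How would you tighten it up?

I'd replace the single 1 µM dose with short dose-response curves, and make room by moving to 384-well plates with batch-transfected cells. At one concentration you mix potency with maximum response, and compounds on the steep part of their curves move a lot with small changes in dosing or expression. Some of your middling responders may also simply be tied.

Transfect each construct pair once in bulk, then freeze single-use aliquots about 24 hours later. After checking that thawed cells respond like fresh ones, you can plate 5,000 to 10,000 per well in white plates one afternoon and dose and read the next day. Titrate the DNA down first, since overexpression raises basal dimerization and compresses your window.

Try eight fourfold dilutions from 10 µM in duplicate, with constant DMSO. Eight mutants plus wild type will fit on three or four plates with controls. Dose from a prepared master plate, fill the edges with buffer, and put wild type with vehicle and a reference inhibitor on every plate. Run one time course to find the plateau, often within one to four hours, then keep treatment and substrate timing fixed.

If your live-cell substrate lasts long enough, read each well before dosing and divide by that baseline, then correct to vehicle. This removes much of the variation in cell number and transfection. Keep the raw baselines too, because an already dimeric mutant can look like a weak responder by fold change. Compare EC50 and maximum response across three independent transfections, and group responders into tiers where the data can't separate them.

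A weak response can also mean less drug is bound. Even mutations outside the pocket, such as BRAF R509H, can weaken binding of type I inhibitors while sparing type II, probably by shifting kinase conformation. Extend curves that haven't plateaued as solubility allows. Before attributing a weak response to defective dimerization, compare that compound's binding to mutant and wild type, for example by tracer displacement with a tracer Kd for each protein.

If 384-well handling is awkward, stay in 96-well with the frozen cells and run curves only for the middling combinations. Stable lines with both partners at a single integration site are worth making if you'll be running this panel for months.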